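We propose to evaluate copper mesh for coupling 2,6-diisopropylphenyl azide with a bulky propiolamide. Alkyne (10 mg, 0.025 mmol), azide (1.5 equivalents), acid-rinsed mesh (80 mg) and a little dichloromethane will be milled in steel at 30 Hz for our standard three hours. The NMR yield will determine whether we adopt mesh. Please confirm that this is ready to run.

Reviewers may ask whether there is enough copper, but 80 mg is already about fifty equivalents.

My concern is that a demanding case will be accepted or rejected at one routine time point. Until enough time passes, gradual success is indistinguishable from failure. Fly neurobiologists meet this when they harvest potassium-stimulated brains at the hour that suits light stimulation: the gene response lags, nobody knows why, and appears largely missing.

Your hindered pair is the lagging sample and your workup the early harvest. The yield will probably understate what mesh can achieve, and you could discard a workable catalyst.

Please revise both duration and recipe. A reductant seems pointless with copper metal, yet sodium ascorbate can help, by a mechanism still unproven. Together with longer milling, it can turn a yield near a tenth into a good one, although few pairs have been tried. Add a jar containing 5 mg of ascorbate, one equivalent, and keep the present mixture as its control. Measure both at three, six and eight hours, look for etching of the mesh, and decide once conversion levels off.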